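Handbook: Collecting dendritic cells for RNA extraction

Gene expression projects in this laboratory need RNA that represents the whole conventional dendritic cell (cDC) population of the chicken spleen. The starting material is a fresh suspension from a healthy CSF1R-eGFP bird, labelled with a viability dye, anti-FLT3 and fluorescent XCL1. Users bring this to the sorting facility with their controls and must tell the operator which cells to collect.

1. Ask for a sort with no eGFP requirement or threshold. About a fifth of cDCs express the reporter weakly or not at all while retaining normal surface CSF1R. A green sort omits their RNA, and later analysis cannot restore it.
2. Select leukocytes loosely by scatter, then single, dye-negative cells. Dead cells can bind XCL1 and mimic XCR1 expression.
3. Display all these cells as FLT3 versus XCL1, since this pair identifies cDCs independently of the transgene.
4. Collect the FLT3-high XCR1-positive group. Define XCR1 positivity with a fluorescence-minus-one tube, and stay within the bright FLT3 cluster to keep out macrophage-like cells.
5. Estimate the cells available as (sort-gate events ÷ live singlet events) × viable cells in the suspension, so you can plan the extraction. Actual recovery will be lower.
6. Record eGFP within the sort gate against non-transgenic cells. A nonfluorescent minority shows that these cells are being included. Note its size for each donor, because little is known about how it varies.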